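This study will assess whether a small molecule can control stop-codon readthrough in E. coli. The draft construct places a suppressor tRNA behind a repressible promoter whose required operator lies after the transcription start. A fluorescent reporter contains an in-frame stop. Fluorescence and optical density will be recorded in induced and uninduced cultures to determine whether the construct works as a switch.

The primary comparison will be between the draft construct and a self-processing version. The draft leaves operator RNA ahead of the tRNA, which can destroy activity despite host RNase P. Analysed alone, it could read as background in both conditions and be mistaken for a failed promoter.

1. We will retain the operator and add a hammerhead ribozyme that cleaves immediately before the mature tRNA, with no intervening bases. Its 5′ arm will pair with the start of the tRNA. A processable trailer and terminator will follow.
2. Controls will comprise a catalytically dead ribozyme, a constitutive suppressor and reporter-free cells.
3. For every construct and condition, we will divide fluorescence by optical density.
4. We will infer cleavage-dependent rescue if induced output with the active ribozyme exceeds both the draft and dead versions. Switching additionally requires lower output without inducer. A dark constitutive control will prompt checks of the reporter before any interpretation.

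Rescue is not known to generalise across promoters and tRNAs. These comparisons will neither explain why host processing falls short nor evaluate a native leader, which remains an untested option.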